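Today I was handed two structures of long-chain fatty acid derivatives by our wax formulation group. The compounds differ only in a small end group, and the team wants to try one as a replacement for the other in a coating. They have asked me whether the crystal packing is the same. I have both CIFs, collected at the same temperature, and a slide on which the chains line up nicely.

Packing similarity scores describe only the molecules that were matched. I could get an excellent RMSD or dissimilarity index and still know nothing about much of either crystal, so my real job is to establish coverage.

With chains this long, I'm most concerned about double layers. Mercury's default 15 molecules might all come from one, and I would miss a shift in the next. I'll ask for 30, allow molecular differences, and begin at 20% and 20°. Then I'll turn the overlay side-on. If it hasn't reached a neighbouring double layer, I need more molecules.

Could XPac alone save me the computing time? No, because it could pick out every other chain and still call the arrangement 3-D. I'll run it too, on the common chain atoms with default tolerances, and look for gaps in the construct. Comparing the cells in the same setting should flag any doubled axis worth following up.

I'll tell the group "isostructural" only if no chain is skipped and the whole enlarged cluster matches. If just the layers agree, I'll say so and show how their stacking differs.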